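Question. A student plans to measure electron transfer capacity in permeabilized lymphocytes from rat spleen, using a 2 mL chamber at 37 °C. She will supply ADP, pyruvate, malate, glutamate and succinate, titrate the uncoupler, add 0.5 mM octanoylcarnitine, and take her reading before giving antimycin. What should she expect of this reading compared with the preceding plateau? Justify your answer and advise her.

Model answer. The design equates the most complete substrate mixture with the greatest rate. This fails wherever an added substrate has an inhibitory effect, and harmlessness in one preparation doesn't guarantee it in another.

The doubtful substrate is octanoylcarnitine. At this dose it can lower uncoupled flux in human blood mononuclear cells and platelets, whereas in mouse heart and brain it appears simply not to stimulate. The evidence is slight and the cause unknown, so the response of rat lymphocytes can't be deduced. Their resemblance to human mononuclear cells is grounds to suspect a fall, which would make her underestimate capacity.

She should take capacity from the plateau before any octanoylcarnitine. To settle the suspicion, she should inject it at that plateau in a pilot, with vehicle in a matched chamber. Using readings close to the injection, each corrected for antimycin-resistant consumption, the fractional loss is 1 − (flux after/flux before). A loss beyond that with vehicle would indicate inhibition. Any measurement of fatty acid oxidation belongs in a parallel, coupled chamber given ADP and 0.1 mM malate, then octanoylcarnitine and cytochrome c, with the low-malate flux subtracted.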